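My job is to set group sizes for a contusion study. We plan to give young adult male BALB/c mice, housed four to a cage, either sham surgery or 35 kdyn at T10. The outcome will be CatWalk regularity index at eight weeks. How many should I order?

Any power calculation assumes that the stock is normal enough to show a change. A background that already mimics the treatment leaves little to detect, as in HGrC1 cells, where a leftover activator runs drug-inducible genes before any drug arrives. Uninjured A/J mice score near 50% on regularity, which is probably why mild contusion shows in their paw-support patterns instead.

That masking needs a poor starting score, though. Mine are BALB/c, whose shams sit around 80–90% and whose regularity responds to this injury.

So I'll keep the outcome and size the study normally. I'll estimate the SD and the sham–injured difference locally, averaging at least three uninterrupted crossings per mouse, and order about 16 × (SD/difference)² per group for 80% power at two-sided α = 0.05.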